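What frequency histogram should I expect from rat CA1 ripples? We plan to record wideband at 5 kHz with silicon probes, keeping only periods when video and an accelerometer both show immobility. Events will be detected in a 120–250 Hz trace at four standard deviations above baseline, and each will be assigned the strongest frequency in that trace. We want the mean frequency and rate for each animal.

Movement artifact is the usual fear, but your two immobility criteria largely take care of it. I would think more about using one spectral window both to find brief events and to measure them. Short bursts are spectrally wide, so a powerful one next door can reach into the window, and a measurement confined there will report it as a resident.

Expect, then, a histogram lying almost wholly between 120 and 250 Hz, whatever the rats produce. CA1 also generates fast gamma, and a burst near 100 Hz could be recorded as a slow ripple, raising your rate and dragging down your mean. This kind of mislabelling occurs in human intracranial recordings at an 80 Hz edge. With your band and species it is a suspicion, and I can't give you its size.

Passing the detector doesn't show that an event peaks within its band, so test that directly. Take a second of unfiltered data centred on each detection and read its Stockwell spectrum when the filtered envelope is largest. Extend the search well below 120 Hz, say to 60 Hz once any line noise is handled, and lower that floor if peaks pile against it. Check borderline cases against raw cycle spacing. Then tally events peaking outside 120–250 Hz separately, and compute ripple rate and mean frequency from the rest.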